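Dear student,

A control that produces some of the effect you seek will make that effect look smaller. Shaving and scrubbing a horse's skin leaves microscopic ulcers, even where it looks healthy. Saline injection sites are therefore already injured, and a formulation that harms the skin may seem no worse.

Likewise, a harmless fluorescent protein can kill cells with poor protein quality control, probably through the strain of making it. Measure a toxic protein against that control, and vulnerable cells look robust. In both cases the baseline has moved towards the result. Now to your project.

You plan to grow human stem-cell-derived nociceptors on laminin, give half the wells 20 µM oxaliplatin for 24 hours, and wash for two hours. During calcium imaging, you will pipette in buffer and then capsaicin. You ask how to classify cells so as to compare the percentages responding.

Your natural reference, buffer, is itself something done to the cells, and whatever it provokes will be written off as background. Pipetting is your scrubbing, and the treated neurons are your vulnerable line, because oxaliplatin can make them respond to moving liquid. Their real signals would lift a buffer-derived cutoff, hiding capsaicin responders and perhaps making sensitisation look like suppression.

You still need buffer to track each well's noise, so keep it, but limit its influence. Calculate every response as the smoothed peak minus the preceding baseline. Before comparing groups, pool the untreated wells' buffer responses and fix a ceiling above their noise but below clear capsaicin responses. Give each well a cutoff of its buffer mean plus three standard deviations, or the ceiling, whichever is lower. Since movement can also trigger cells during capsaicin addition, repeat the comparison among those that ignored buffer. Finally, report separately the percentage whose buffer response exceeds the ceiling.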